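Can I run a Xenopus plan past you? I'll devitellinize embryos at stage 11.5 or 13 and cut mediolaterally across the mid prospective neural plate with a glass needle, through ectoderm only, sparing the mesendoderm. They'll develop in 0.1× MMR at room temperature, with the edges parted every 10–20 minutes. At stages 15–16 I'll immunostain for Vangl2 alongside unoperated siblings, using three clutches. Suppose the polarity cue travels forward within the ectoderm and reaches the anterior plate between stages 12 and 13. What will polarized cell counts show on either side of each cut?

Follow the cue forward from its posterior source. At stage 11.5 it has not reached the anterior plate, so your cut lies in its path. By your premise it travels within the ectoderm, so the intact mesendoderm offers no bypass. It could cross a healed wound or go around the ends, but parting the edges every 10–20 minutes leaves only brief contact, and a cut spanning the plate should confine any detour to the margins. By stage 13 the cue has already passed, so cutting should leave anterior cells with the information they need.

Next, those cells must remain neural and able to form Vangl2 crescents. If wounding prevented neural induction, you could lose crescents without blocking any polarity cue. That would require a fate change across much of the anterior plate, which is unlikely. Induction is well under way by stage 11.5, and you preserve the underlying mesendoderm, which continues to supply BMP antagonists. Sox2 or Sox3 staining would document this, but I would expect it to persist.

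Finally, the crescents must survive to be counted. Injury and exposure to dilute saline may spoil a few cell rows at each edge, so score beyond those. Such damage should affect both sides, making it a poor explanation for a broad, exclusively anterior loss. The posterior side of the early cut gives you a comparison with the same wound and duration.

After the stage 11.5 cut, expect far fewer polarized cells anterior to the wound than in the matching region of unoperated siblings, with posterior counts near normal. After the stage 13 cut, expect near-normal counts on both sides, with Vangl2 at anterior cell edges, apart from the immediate wound margins.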